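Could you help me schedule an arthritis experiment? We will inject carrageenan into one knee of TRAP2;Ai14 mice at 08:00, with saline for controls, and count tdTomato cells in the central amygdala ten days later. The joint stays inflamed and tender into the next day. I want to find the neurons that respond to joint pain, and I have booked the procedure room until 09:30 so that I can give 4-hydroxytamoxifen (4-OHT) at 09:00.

Move 4-OHT to about 13:00, five hours after the knee injection. Restraint and puncture also activate the central amygdala, and the CreER they induce lingers, so dosing at 09:00 risks permanently tagging those cells. Waiting lets that brief response fade while sustained activity remains available for labeling.

Five hours rests on limited evidence for formalin, so check it for carrageenan. Try carrageenan and saline at two and five hours, alongside mice given only 4-OHT. Keep the delay where saline approaches that baseline and carrageenan stays high, even if it yields fewer cells.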